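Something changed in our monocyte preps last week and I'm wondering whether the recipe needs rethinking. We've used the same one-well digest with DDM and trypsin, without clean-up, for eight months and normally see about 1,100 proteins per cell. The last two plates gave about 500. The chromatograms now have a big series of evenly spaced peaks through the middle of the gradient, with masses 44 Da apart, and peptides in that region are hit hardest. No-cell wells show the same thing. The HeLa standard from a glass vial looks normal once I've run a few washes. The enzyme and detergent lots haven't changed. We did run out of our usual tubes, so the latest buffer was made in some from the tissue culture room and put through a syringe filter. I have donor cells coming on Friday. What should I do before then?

Keep the recipe. Peaks 44 Da apart indicate polyethylene glycol or a related surfactant, which is suppressing your peptides. The no-cell wells and normal HeLa place it in the preparation, and the syringe filter is the likeliest source, since many membranes carry wetting agents. The new tubes come next, followed by the syringe itself.

Here is what I would do before Friday:

- Today, set aside that buffer and any stocks that touched the new plastics. Remake it with LC-MS water and fresh aliquots, in your usual tubes (borrow some if necessary) or solvent-rinsed glass that has never seen dishwashing detergent. Skip filtration, and spin it if particles worry you.
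- To find the source, compare clean buffer with portions held in a tissue culture tube, drawn through the syringe alone, and passed through the filter. Run the clean one first and the filtered one last, diluting the suspects to spare the column. This can wait if instrument time is short.
- Wash the column, needle and loop with high organic until a solvent blank is free of the ladder, then confirm normal HeLa performance at a single-cell load. Needing several washes shows that it carries over. If it persists, replace the trap if fitted, then the column and emitter.
- By Thursday, take no-cell wells and a few spare cells through the whole new preparation. Go ahead if the ladder is gone and depth is back near normal, about 1,100 proteins for monocytes.

If fresh blanks still show the ladder, test the water, acid, plates and seals individually, and ask whether the sorter's sheath fluid or cleaning routine changed.

Should it remain unresolved on Friday, sort into empty low-bind plates from a trusted batch, spin, seal and store at minus 80 °C until the blanks are clean. Discard any plates prefilled with the suspect buffer, and don't count on C18 clean-up to rescue the affected ones, because PEG is retained along with peptides.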